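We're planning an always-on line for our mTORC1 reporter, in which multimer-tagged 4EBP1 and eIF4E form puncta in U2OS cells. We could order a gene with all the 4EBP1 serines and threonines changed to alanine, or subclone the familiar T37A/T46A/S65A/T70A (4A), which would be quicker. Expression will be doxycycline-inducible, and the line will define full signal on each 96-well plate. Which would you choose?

Defining full signal requires that no restraint remains, and your quicker option trusts a limited change to achieve that. Blocking the best-known route often leaves some activity, which a responsive assay can make conspicuous. The receptor inhibitor LDN-193189, for example, abolishes a signal triggered by the growth factor BMP, yet only reduces the same signal triggered by TGF-β, possibly because a neighbouring receptor helps out.

In your case, mTORC1 probably reaches 4EBP1, directly or indirectly, through sites beyond those four. Fed 4A cells would then fall short of full signal, inflating everything that you scale against them.

I'd order the gene. The 4A reporter can still gain puncta under mTORC1 inhibition, whereas removing the remaining serines and threonines gives constitutive puncta. Reports don't all agree, so check both in your cells, using vehicle or 50 nM Torin1 for about 12 hours. Within matched fluorescence bins, score the percentage with more than ten puncta, taking about 50 cells in each of three replicates. Inhibited wild type should reach roughly 70–90%. Adopt the new line only if it scores just as high without Torin1 as with it.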